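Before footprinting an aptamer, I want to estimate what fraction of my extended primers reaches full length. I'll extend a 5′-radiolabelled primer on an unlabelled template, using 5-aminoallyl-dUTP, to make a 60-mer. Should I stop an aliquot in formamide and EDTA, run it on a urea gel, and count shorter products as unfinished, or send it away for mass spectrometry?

People often worry about template bands, but yours is unlabelled and won't show. The subtler question is whether analysis itself could create the species being counted, as happens when reactive conditions meet a susceptible molecule. Mildly acidic plant extracts, for example, make extra phenylalanine out of its precursor.

Your residue has a comparable liability. Aminoallyl-dU is cleaved when formic acid or dimethyl sulfate treatment is followed by hot piperidine, so it adds bands to both purine ladders and guanine lanes. But that takes cleavage chemistry, and your aliquot meets none of those reagents. Formamide and EDTA just denature the DNA and stop the polymerase.

Use the gel, and read the shorter products as incomplete extension. Subtract background, leave out the unextended primer, and divide the full-length signal by the total for all extended products.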